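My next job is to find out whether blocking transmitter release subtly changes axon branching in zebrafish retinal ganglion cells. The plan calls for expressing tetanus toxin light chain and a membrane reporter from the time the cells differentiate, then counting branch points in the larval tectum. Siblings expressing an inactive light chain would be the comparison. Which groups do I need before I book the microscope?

I am looking for something small, so my baseline matters. In one fruit fly interneuron, prolonged expression of inactive toxin can slightly alter branching, though the evidence is slim and the cause unresolved. For fish, that is only a risk. Still, if both constructs nudged branching the same way, subtracting one from the other could erase my effect.

I can check by raising reporter-only siblings with the same driver, counting blind, and estimating every pairwise difference with a confidence interval. I will keep the inactive construct and book time for three groups.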